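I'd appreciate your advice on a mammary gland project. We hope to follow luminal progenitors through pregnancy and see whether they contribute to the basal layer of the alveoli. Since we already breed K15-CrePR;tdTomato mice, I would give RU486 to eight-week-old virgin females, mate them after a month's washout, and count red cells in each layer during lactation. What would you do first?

First establish which cells start out red. In adult mouse sweat glands, this driver labels myoepithelial and luminal cells alike. Early postnatal induction is reportedly luminal-only there, but laboratories' findings conflict, and mammary tissue needs its own test. Dose a few females as planned, house vehicle controls separately, and count red cells before mating age using K8 and p63 co-staining. Directly labeled basal cells would mimic a luminal contribution. Begin the pregnancies if luminal labeling is good and basal cells and controls are almost unlabeled. Otherwise, retest a revised protocol or change drivers.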